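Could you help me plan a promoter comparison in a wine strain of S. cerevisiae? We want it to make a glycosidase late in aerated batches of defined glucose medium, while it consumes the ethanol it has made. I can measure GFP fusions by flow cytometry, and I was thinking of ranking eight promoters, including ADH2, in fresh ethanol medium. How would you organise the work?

Rank them through the real glucose batch. In CEN.PK in minimal medium, ADH2 is strong on fresh ethanol but weak after glucose runs out, so treat that as a risk to check in your wine strain. Include SSA1, HXT7 and GFP-free cells, and track fluorescence, glucose and ethanol until harvest. Keep ADH2 if it comes on strongly, or if silence on glucose outweighs yield. Otherwise, try SSA1 first for two days, or both SSA1 and HXT7 for one, and confirm the winner with the glycosidase.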